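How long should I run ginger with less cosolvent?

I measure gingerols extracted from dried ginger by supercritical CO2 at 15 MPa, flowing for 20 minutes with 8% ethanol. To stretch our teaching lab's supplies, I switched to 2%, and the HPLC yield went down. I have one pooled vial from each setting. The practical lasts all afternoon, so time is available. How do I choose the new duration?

Most people would first double the time, expecting the same total eventually. However, a leaner fluid can plateau lower, making the wait nearly useless. It can also keep extracting and almost catch up. Reports disagree, so check with your ginger.

Swap vials every five minutes for at least 40 minutes at each setting. Plot cumulative gingerols per gram against solvent per gram, and fit each curve with its own plateau. If the 2% curve is still climbing, extend the run along it. If it levels off too low, raise the ethanol.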